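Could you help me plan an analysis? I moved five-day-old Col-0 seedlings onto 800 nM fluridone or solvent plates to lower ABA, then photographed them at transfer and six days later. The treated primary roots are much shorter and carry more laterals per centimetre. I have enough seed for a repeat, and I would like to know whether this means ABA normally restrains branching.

Your final photographs record two opposite responses. Fluridone increases lateral number on root that existed at transfer, apparently through a temporary rise in auxin, and sharply reduces it on root grown afterwards. Density blends both with shortening. Total counts can let them cancel, and counting only new growth misses the induction. Above all, score the two zones separately over time.

1. On your existing photographs, approximate each boundary by measuring the root's length at transfer down from the root–shoot junction. In the repeat, mark every tip at transfer and image daily.
2. At three to four days, count emerged laterals above and below the mark. Report counts and lengths against the matching control zone. Extra laterals above the mark are a real increase that shortening cannot explain. Stage primordia if you need to distinguish initiation from faster emergence.
3. For overall density, divide emerged laterals by the distance from the junction to the youngest emerged lateral.
4. Add ABA back and treat ABA mutants with fluridone. Do likewise with GR24 and strigolactone mutants. Expect wild-type responses and no restored elongation, which would argue against either hormone being the main cause.
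5. Measure auxin at 8 to 24 hours in roots alone, since shoots would dilute the rise. Auxin mutants help, although their resistance is established mainly for elongation.
6. Check that another phytoene desaturase inhibitor reproduces the pattern, or that a resistant enzyme variant suppresses it.
7. Try adding about 20 µM retinal, which can reverse both branching changes. Score elongation rescue by day two, because it fades by day three. Retinal depletion and its control of auxin breakdown remain unproven.

Confirm these timings with your daily images, as they rest on one set of plate conditions. Treat your six-day data as provisional, because they combine early auxin excess with later carotenoid deficiency.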